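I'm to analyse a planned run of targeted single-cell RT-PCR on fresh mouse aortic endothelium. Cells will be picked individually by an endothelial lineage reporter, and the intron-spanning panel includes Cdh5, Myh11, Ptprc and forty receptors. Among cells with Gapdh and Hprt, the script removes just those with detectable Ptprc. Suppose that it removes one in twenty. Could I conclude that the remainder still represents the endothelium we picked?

False positives from genomic DNA come to mind first, but the assays span introns.

Then there's the removal of cells on one detection. Rules like that distort a sample when a class of real members habitually fails them, much as a pocket-scoring cutoff from soluble proteins throws out real drug sites in membrane receptors. This very tissue offers an example. Its endothelial cells can all hold traces of Myh11, so requiring none can empty the dataset. A Myh11 filter needs levels compared with real smooth muscle, backed by independent genes from both lineages.

But that loss needs Myh11 to be grounds for removal, and here it is merely measured. The only veto belongs to Ptprc, a leukocyte marker without widespread background in these cells. So yes, I could read a small loss as ordinary removal of leukocyte contamination, with the endothelium essentially intact. I'll keep the Ptprc rule as written and report the number excluded, then check the remainder for stray cells lacking Cdh5 or carrying Myh11 at muscle strength.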